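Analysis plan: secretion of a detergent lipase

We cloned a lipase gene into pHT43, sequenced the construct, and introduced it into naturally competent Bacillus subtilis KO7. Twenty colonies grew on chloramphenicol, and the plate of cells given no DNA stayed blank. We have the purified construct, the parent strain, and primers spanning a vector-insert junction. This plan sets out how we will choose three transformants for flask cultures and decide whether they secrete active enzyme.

Clones will be accepted on antibiotic resistance and colony PCR.

That standard would be inadequate in WB800 or WB800N. Their chromosomes contain a pBR322-derived plasmid with bla, the ColE1 origin, part of tetA, and cat sequence. They give backbone amplicons without being transformed, and a shuttle vector can recombine with the shared DNA to produce resistant cells with no free plasmid. Our host is KO7, whose seven protease deletions are markerless. It lacks those remnants, so routine confirmation is appropriate.

1. We will restreak eight colonies on chloramphenicol. This separates mixed clones and leaves behind DNA carried over from the transformation.
2. We will test one isolated colony from each streak with the junction primers. Purified construct will be the positive control, with untransformed KO7 and water as negative controls.
3. A run will count only if the positive control amplifies and both negative controls lack the product. Otherwise, we will repeat it with fresh reagents.
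4. A clone will pass if it regrows under selection and gives a band of the predicted size. We will freeze the first three that pass, screening more colonies if necessary.
5. We will grow those three under selection beside an empty-vector control, induce with IPTG, and collect supernatants at matched times.
6. We will measure lipase activity within the linear range of the assay, subtract the medium blank, and divide by culture density. Each clone will be reported beside the empty-vector value, because B. subtilis secretes lipases of its own.

Activity reproducibly above that control will be taken as evidence of active recombinant enzyme in the medium. If activity is low, we will review induction conditions and try other signal peptides, since the best one depends on the protein. No search for integrated vector is scheduled.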